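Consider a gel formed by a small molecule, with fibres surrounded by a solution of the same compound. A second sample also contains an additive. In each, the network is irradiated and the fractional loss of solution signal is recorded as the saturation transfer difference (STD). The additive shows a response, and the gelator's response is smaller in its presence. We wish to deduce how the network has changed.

A specialist would notice that the receptor here is built from its own ligand. Its number of sites is therefore variable, and even a bulkier, exchanging additive can enlarge it.

Let J be the concentration of saturated gelator released per second and F the dissolved concentration. At short times, STD grows roughly as Jt/F. Fitting STD(t) = STDmax[1 − exp(−kt)] thus gives an initial slope, STDmax × k, roughly proportional to J/F.

Dissolving fibres raises F, while tighter binding can reduce J. Either lowers the ratio, so a decrease is compatible with lower, higher or constant stiffness.

We must therefore measure F independently, using fully relaxed proton NMR and a coaxial standard on equilibrated gels of equal total gelator concentration C. The solid fraction is 1 − F/C.

Additive STD establishes only contact, so we also need wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Broad additive peaks with reduced F support co-assembly and make stiffening plausible. Increased F predicts softening. Slower release remains an inference, and the mechanical prediction needs checking by rheology.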